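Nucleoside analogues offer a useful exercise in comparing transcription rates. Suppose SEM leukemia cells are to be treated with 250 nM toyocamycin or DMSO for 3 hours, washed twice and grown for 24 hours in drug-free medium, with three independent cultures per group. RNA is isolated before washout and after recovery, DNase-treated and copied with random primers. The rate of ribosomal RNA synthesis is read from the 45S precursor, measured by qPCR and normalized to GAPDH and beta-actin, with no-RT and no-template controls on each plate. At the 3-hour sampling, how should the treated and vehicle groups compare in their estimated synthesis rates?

I first ask why 45S abundance can stand in for synthesis at all. The method suits cells in which the precursor is processed within minutes at an unchanged rate, so that the pool follows Pol I output. The pool is really the synthesis rate multiplied by the precursor's lifetime.

Toyocamycin undermines that assumption. This adenosine analogue is incorporated into pre-rRNA and blocks its maturation, at concentrations that let transcription continue. Could the effect be too small to matter? Merely doubling the lifetime would hide a halving of synthesis, and three hours spans many normal turnovers. At 250 nM, I expect substantial impairment of processing, although its apparent size will depend on where the amplicon lies.

I also consider whether reduced Pol II transcription could shift the references, but GAPDH and beta-actin messages are long-lived enough that three hours should change them little.

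At three hours, then, I expect the treated cultures to show more 45S and therefore an apparently higher synthesis rate than vehicle, even though true synthesis is probably unchanged or lower. The no-RT and no-template controls would not reveal this. To compare actual rates, I would measure a brief 5-ethynyl uridine pulse incorporated into pre-rRNA, and check processing by northern blot.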